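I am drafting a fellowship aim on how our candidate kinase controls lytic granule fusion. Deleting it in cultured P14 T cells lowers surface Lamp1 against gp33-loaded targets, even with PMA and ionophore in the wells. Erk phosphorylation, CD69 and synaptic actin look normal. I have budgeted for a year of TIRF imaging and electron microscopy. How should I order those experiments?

Put a contact test first, because it could change the whole aim. The drugs bypass proximal TCR signalling but may elicit little secretion alone. The larger response to targets needs integrins. Cells lacking talin can reproduce everything you describe and even polarise their centrosomes.

1. Give both genotypes no stimulus, drugs, peptide-loaded targets, or drugs with targets. Begin with 10 ng/mL PMA and 1 µM A23187, titrate gp33, and read Lamp1 and CD69 at 90 minutes. Include LFA-1-blocking antibody at 10 µg/mL and an isotype control.

2. Subtract drugs-only Lamp1 from Lamp1 with drugs and targets. This is the key comparison. Losing only the difference suggests faulty contact. A weaker drugs-only response supports a secretory fault, provided controls rise clearly above background.

3. Mix differently dyed T cells and targets 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Divide double-positive flow events by all T cell events. Your synapse images miss cells that never attached.

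4. Compare peptide-MHC beads with beads carrying both peptide-MHC and ICAM-1. The ligands must share a bead. A missing ICAM-1 boost implicates the LFA-1 pathway.

5. If integrins are implicated, measure ICAM-1 adhesion and, with DNA tension probes, pulling. Cells can bind without pulling, although a distinct role for force is less certain than the need for contact.

Stain your targets for ICAM-1 too. If they lack it, other integrins may sustain contact during LFA-1 blockade. The evidence is mainly from cultured mouse cells and laboratories disagree, so confirm the drugs-only response and antibody effect in your controls.

Commit to the microscopy once contact proves intact. For now, write that the kinase is required for efficient target-induced degranulation, that bypassing proximal signalling gives no rescue, and that the aim will distinguish adhesion, granule delivery and fusion.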